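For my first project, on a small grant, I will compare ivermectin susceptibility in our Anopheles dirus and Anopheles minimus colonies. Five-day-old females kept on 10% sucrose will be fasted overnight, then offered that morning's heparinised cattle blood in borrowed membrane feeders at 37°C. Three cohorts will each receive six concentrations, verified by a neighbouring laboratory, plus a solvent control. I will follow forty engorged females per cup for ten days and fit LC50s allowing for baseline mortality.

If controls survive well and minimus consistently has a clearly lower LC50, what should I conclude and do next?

A consistently lower LC50 would show that the minimus colony dies at lower blood concentrations of ivermectin, provided nothing else produces the same gap. General frailty is the obvious candidate, since a smaller mosquito may tolerate fasting and handling less well. Good solvent-control survival and the allowance for baseline mortality make that unlikely. Unequal willingness to use the feeders is largely dealt with by following only engorged females, while verified concentrations and agreement across three cohorts argue against a dosing error or one unusual batch of blood.

Meal size is harder to exclude. If minimus takes in more drug relative to its body mass, it could have a lower LC50 with equally sensitive tissues. Greater absorption, slower clearance and a more sensitive target would also look alike in this assay. That limits any claim about mechanism, but it leaves the practical comparison intact, because a mosquito biting a treated animal also takes its own natural meal at whatever concentration is circulating. Measuring meals would spend a small grant on a different question.

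The remaining risk is generalising too far. Each species is represented by one colony, so its founding population and rearing history could contribute to the gap, and more cohorts would not separate those from a species difference.

Run the experiment as planned and, given that result, conclude that your minimus colony is more susceptible than your dirus colony to ivermectin in a blood meal. Report both ten-day LC50s and their ratio, with confidence intervals that reflect variation among cohorts. Then write it up, setting both curves against the blood concentrations expected under the treatment you have in mind to estimate, provisionally, how long a treated host would remain lethal to each.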